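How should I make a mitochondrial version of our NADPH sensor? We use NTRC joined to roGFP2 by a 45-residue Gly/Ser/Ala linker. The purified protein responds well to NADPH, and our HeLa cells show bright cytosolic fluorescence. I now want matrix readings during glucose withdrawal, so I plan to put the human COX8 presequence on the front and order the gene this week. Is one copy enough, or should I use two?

Keep one copy, and shorten the linker to 30 residues. The 45-residue linker works in vitro and in the cytosol, but it can leave this sensor outside mitochondria despite the presequence. With 30 residues, the sensor gets in and responds equally well to NADPH. Doubling the presequence is an untested fix.

Order COX8–NTRC–linker–roGFP2 at both lengths, image each against a mitochondrial marker, and keep one that localizes and still senses NADPH. Do make that comparison, because the evidence is qualitative and covers only this sensor and two linkers.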